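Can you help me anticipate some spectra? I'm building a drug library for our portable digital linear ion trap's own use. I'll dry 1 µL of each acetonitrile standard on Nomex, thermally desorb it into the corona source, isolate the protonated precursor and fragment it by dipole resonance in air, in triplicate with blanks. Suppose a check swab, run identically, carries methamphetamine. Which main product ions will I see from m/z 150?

Methamphetamine protonates on its secondary amine to give m/z 150. Resonant excitation heats this ion through many collisions, favouring its lowest-energy cleavages. Loss of neutral methylamine, 31 Da, gives C₉H₁₁⁺ at m/z 119. Further loss of ethylene, or direct cleavage of the benzylic bond, gives the stable benzyl/tropylium ion, C₇H₇⁺, at m/z 91.

Could using air in place of helium change the products? Its heavier molecules transfer more energy per collision, which can favour 91 over 119, but the same bonds break. Your library and check swab also share the gas and settings, so their intensity ratios should agree. The trap's low-mass cutoff at ordinary excitation settings is roughly a third to a half of the precursor m/z, or about 50–75, so both fragments should be retained.

Expect two main product ions, **m/z 91 and m/z 119**, with 91 probably the stronger and 119 more prominent under gentle excitation.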